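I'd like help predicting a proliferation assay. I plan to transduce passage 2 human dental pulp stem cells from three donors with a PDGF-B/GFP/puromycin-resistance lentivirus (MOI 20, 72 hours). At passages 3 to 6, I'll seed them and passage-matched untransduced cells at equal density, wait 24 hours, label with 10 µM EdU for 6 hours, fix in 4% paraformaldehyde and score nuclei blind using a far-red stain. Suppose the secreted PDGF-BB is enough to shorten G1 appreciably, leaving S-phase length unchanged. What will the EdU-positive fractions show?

The comparison cells are untransduced, so the groups differ in vector exposure, integration and marker expression as well as in PDGF-B. To overturn your prediction, those would have to slow the whole population by about as much as PDGF-BB speeds it up, meaning several hours per cycle.

That is unlikely here. An MOI of 20 is ordinary for mesenchymal cells, and the acute stress of transduction largely fades as they recover and are passaged. Integration sites differ from cell to cell, so their effects mostly average out in an early-passage pool, and GFP and puromycin resistance usually impose little burden. Any remaining cost would tend to trim the increase slightly.

A six-hour pulse labels cells already in S phase plus those entering it, so the positive fraction among cycling cells is roughly S-phase length plus six hours, divided by cycle length. Shortening G1 reduces only the denominator. As a rough illustration, with an eight-hour S phase, cutting the cycle from 30 to 24 hours raises labelling from about 47% to 58%. Noncycling cells would lower both figures.

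Expect a higher EdU-positive fraction in the PDGF-B cultures than in their passage-matched controls. Baselines and the size of the gap will vary with donor and passage, so compare within each donor, but the direction should be the same in all three.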